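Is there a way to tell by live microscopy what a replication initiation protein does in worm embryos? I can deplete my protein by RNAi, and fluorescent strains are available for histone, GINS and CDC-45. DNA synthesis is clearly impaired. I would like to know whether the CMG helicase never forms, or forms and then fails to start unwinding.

Most people would first trap CMG on chromatin with npl-4 RNAi and see whether the depletion removes it from mitotic chromosomes. Unfortunately, both of your possibilities can produce that outcome. Embryos lacking SLD-2 recruit GINS in S phase yet retain little by mitosis.

The informative moment comes just after meiosis II. In C. elegans, replication starts on chromosomes that are still condensed, and unwinding opens them rapidly. Either fault delays this opening, giving you a compact target against the nuclear background.

Skip npl-4 RNAi and image GINS and histone in the pronucleus next to the polar body, from meiotic exit until decondensation. Calibrate timing and brightness with untreated, cdc-45 RNAi and mcm-10 deletion embryos, which represent normal initiation, failed assembly and delayed activation.

Lingering condensed chromosomes without GINS mean that CMG did not form, assuming licensing and nuclear GINS are intact. Lingering chromosomes that keep GINS point to an activation problem, which you should follow up by confirming that they carry CDC-45.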